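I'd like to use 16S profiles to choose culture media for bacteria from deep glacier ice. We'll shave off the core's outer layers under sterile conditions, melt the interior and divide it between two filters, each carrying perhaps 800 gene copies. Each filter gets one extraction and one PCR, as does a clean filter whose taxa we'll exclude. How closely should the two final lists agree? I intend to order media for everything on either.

Drilling contamination is what people generally ask about, and removing the outer ice is the right provision for it. My concern is that you are comparing single reactions at a level where molecules arrive one at a time.

A plentiful impurity distributes itself evenly among tubes. One that averages a copy or less per tube cannot, and which tubes get it is a lottery. Most contaminant species in reagents are of the second sort, so your clean filter will reveal only some, while each ice reaction picks up its own. Scarce organisms from the ice will come and go too.

I would expect poor agreement, quite possibly with most names on just one list. Merging the lists would accumulate the accidents, and you could spend months trying to grow bacteria that were only fragments in a kit. A taxon isn't glacial merely because the control lacks it.

Run the clean-filter extract as five independent PCRs. If the same contaminant leads throughout, identify the five biggest contaminants and see which ranks highest within each ice sample. Order media for taxa that exceed it there. Those between about a fifth of its level and its full level are second-tier candidates, if they appear in no control, and anything lower should be left off. The fifth is a starting value that may need adjusting for your reagents.

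If the controls have no steady leader, or it fails to appear in the ice samples, run several PCRs from each ice extract. Spend your media budget only on organisms that reproduce and aren't explained by the controls.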